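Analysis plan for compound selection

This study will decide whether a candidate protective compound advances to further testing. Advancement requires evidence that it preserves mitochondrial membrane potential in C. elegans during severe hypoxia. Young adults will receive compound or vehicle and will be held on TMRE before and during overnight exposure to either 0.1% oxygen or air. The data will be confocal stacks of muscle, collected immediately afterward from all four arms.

The conventional endpoint is total TMRE intensity, but after severe hypoxia this includes puncta whose staining may or may not reflect potential. They occur in wild-type worms and, in muscle, nearly all coincide with mitochondrial protein aggregates. A compound that changed their abundance could shift the endpoint for reasons we could not interpret. Routine exclusion could equally discard real signal.

An analyst blind to allocation will count puncta per field in every arm, and these counts will form a separate outcome. If puncta are rare in all arms, total intensity will stand. Otherwise, the treatment effect will be estimated with and without them, using one detection setting, and both estimates will be reported.

If the estimates imply different decisions, hypoxic animals will receive FCCP, and collapse of ordinary mitochondrial staining will be confirmed. Exclusion will be tried as the correction only if the puncta persist, since those that vanish may represent true potential.

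The compound will advance if protection holds both ways, or after exclusion supported by uncoupling. Any remaining disagreement will be recorded as unresolved and will not qualify it.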